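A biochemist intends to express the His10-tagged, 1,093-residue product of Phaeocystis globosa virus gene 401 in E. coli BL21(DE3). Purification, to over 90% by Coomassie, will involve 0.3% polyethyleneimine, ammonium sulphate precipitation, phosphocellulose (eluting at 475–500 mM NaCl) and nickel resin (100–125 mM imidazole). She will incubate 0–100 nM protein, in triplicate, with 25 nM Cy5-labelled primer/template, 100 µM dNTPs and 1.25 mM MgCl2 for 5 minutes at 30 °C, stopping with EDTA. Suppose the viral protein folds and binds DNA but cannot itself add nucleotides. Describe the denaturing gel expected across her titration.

A protein that cannot add nucleotides should leave the Cy5 primer at its original length at every concentration. Binding will produce no shift, because the denaturing gel separates protein, primer and template.

What could undo this is a co-purifying E. coli polymerase, since 90% purity by Coomassie does not exclude a trace of active enzyme. That enzyme would, however, have to follow the viral protein through several different separations. Polyethyleneimine removes the nucleic acid that could carry host polymerases along, the phosphocellulose fraction is a narrow, high-salt cut, and untagged polymerases should leave nickel resin well before 100–125 mM imidazole. With at most 100 nM of the preparation and only five minutes of incubation, appreciable extension by whatever survives is unlikely.

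The straightforward expectation therefore holds. All three replicates should show a band at the unextended primer position, of roughly constant intensity from 0 to 100 nM protein, with no concentration-dependent extension ladder or full-length product.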